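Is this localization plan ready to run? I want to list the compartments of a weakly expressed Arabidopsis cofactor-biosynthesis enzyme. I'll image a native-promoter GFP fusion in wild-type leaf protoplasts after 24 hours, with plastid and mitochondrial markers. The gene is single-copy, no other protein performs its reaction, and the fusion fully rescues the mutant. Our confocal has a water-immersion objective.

Best answer: People will ask whether GFP disrupts the enzyme, but full rescue is good reassurance there.

Listing locations for a faint protein in wild type does resemble a known trap. An abundant, redundant paralog can leave one compartment undetectable, for reasons nobody has worked out, and the missing signal then appears in the paralog's knockout.

That requires a second protein sharing the job. Your gene has no paralog and nothing substitutes for it, so there is no such relative to remove.

Run it as written. Set background from cells without the fusion, expose for faint structures, and check marker overlap in single optical sections. Then report the compartments you detect and the conditions you used.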